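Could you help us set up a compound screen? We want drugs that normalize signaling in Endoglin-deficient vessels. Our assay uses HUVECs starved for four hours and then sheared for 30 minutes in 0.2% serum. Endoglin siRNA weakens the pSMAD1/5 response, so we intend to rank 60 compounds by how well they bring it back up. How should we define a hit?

First establish which direction counts as rescue. Your medium supplies only about 1–30 pg/mL BMP9, below ALK1's half-maximal 50 pg/mL, which can make Endoglin look essential. In 20% serum, expect no detectable deficit at 30 minutes and excess pSMAD1/5 by 24 hours. Your ranking could therefore favor compounds that worsen the sustained defect.

1. Keep control and knockdown cells unstarved in complete medium with 20% serum, including static slides.
2. Shear at 1 and 30 dyn/cm², lysing at 30 minutes and 24 hours. Ramp long high-shear runs through 2.5 dyn/cm² for an hour, then 5, 10 and 20 for 30 minutes each.
3. Check that any excess disappears in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which traps BMP9 and BMP10.
4. If confirmed, screen at 24 hours in 20% serum. A hit should return pSMAD1/5 to the matched control level without harming the monolayer. Corroborate hits with ID3 and EDN1 transcripts.

The reversal rests on limited culture evidence and is unconfirmed in vessels, so finish this pilot before ordering compounds.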